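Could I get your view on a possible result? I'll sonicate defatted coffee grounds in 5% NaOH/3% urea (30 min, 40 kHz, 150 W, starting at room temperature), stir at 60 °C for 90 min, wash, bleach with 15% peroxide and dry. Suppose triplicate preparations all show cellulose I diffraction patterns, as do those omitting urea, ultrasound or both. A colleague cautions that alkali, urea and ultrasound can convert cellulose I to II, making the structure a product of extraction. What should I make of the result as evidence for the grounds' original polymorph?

Your colleague's mechanism is real, so it helps to compare its requirements with your conditions. Converting cellulose I to II requires alkali to penetrate the crystals or dissolve them. Mercerisation usually needs roughly 10% NaOH or more at room temperature, whereas you have 5%, about 1.3 M, and the grounds will consume some. Dissolution in alkali and urea typically uses about 7% NaOH and 12% urea near −12 °C. You have a quarter of that urea and are over 30 degrees warmer, and heating to 60 °C takes you further from those conditions.

Ultrasound is unlikely to close the gap. At most, 150 W for 30 minutes supplies 270 kJ, much of it warming the bath. Cavitation can break up particles, but you would need to evaporate about half the liquid to approach mercerising strength. Washing removes the alkali before drying can concentrate it. More decisively, the conversion runs from I to II and is effectively irreversible under these conditions, so it cannot explain finding cellulose I. Your omission controls agree, and although they all contain alkali and peroxide, neither reagent turns II into I.

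The other consideration is what the pattern represents. Coffee is rich in mannan, some of which can survive extraction and diffract near 20° with copper radiation, overlapping a cellulose II reflection. Together with losses of poorly ordered material, that limits your ability to exclude a minor second form. It would not readily mimic a full cellulose I pattern, with its main peak near 22.5° and features near 15–16.5° and 34.5°.

I would take the result as good evidence that the crystalline cellulose in the grounds was predominantly cellulose I and that extraction preserved it. The measured degree of crystallinity, however, describes only the extracted material.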